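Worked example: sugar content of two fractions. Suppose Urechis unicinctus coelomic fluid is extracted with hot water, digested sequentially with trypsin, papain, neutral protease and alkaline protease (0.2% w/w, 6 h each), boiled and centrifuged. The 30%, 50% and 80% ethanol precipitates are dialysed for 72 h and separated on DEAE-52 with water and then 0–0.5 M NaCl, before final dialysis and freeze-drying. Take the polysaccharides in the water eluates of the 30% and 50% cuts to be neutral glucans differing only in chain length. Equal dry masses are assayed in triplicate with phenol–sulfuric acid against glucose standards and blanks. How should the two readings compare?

I start with what the assay relies on. Hot, concentrated acid must hydrolyse the polymer and convert its sugars to furan derivatives, and those sugars must give the same colour yield as the standard. Both fractions are glucans, so glucose is the right standard. Unlike a reducing-end assay, this method counts essentially every residue, and soluble glucans hydrolyse readily whether long or short.

Chain length does slightly alter the glucose released per gram, because each linkage takes up water on hydrolysis. A long glucan yields 180/162, or about 1.11 g per gram, while even a ten-residue chain yields about 1.10 g. That difference of roughly 1% is too small to matter, and dialysis should remove the shortest chains anyway.

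I also wonder about protein from the fluid or the proteases, which would add mass with little colour. To open a 10% gap, it would have to make up roughly a tenth more of one powder than the other. The enzymes are added at only 0.2% each, and digestion, boiling, centrifugation, prolonged dialysis and DEAE chromatography all remove protein or peptides. Traces may survive, but I see no reason to expect such an imbalance in these neutral water eluates.

I therefore expect the two readings to be essentially equal, within the assay's usual scatter of a few percent. Pure, fully dry material would read about 110% of its mass as glucose equivalents, or about 100% after multiplying by 0.90. The assay will not reveal the difference in chain length.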